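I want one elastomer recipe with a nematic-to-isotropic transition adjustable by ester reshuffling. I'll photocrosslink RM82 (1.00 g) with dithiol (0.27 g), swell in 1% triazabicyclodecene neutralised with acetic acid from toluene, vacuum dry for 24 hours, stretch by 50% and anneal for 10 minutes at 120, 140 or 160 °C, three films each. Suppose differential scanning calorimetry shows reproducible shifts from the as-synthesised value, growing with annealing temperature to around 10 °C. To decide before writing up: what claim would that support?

There is a credible route from ester exchange to a shifted transition here. RM82 contributes aromatic esters within its rigid core and aliphatic esters at its ends. Exchange between them converts some three-ring mesogens into other structures, which should weaken nematic order and lower the transition. Altering a modest fraction could give 10 °C, and hotter annealing would alter more.

Hydrolysis from moisture carried by the catalyst could also damage those cores. As a rough estimate, a shift this large would require cleaving several percent of your 1.5 mmol of mesogen, consuming 1 to 2 mg of water even if all of it reacted there. After loading from toluene and 24 hours under vacuum, little water should remain, and it can escape during heating. Ten minutes at up to 160 °C is also mild for this backbone, so degradation is unlikely to dominate.

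The as-synthesised reference differs in other ways, since swelling extracts soluble material and adds catalyst, and stretching adds alignment. However, all your annealed films share that handling, so it mainly contributes a common offset. Solvent loss and fixed alignment could vary with annealing temperature, but after thorough drying and only 50% strain, I would expect small effects, generally upwards. A loaded, dried, unannealed film gives the cleanest zero.

The result would support the claim that one recipe has a nematic-to-isotropic transition adjustable after synthesis, by up to about 10 °C, through the annealing temperature. For the expected downward shift, catalysed ester reshuffling is the likeliest explanation. Report the direction and the differences among the three temperatures, and present the mechanism as an inference, since calorimetry does not identify bonds. The claim would not extend to reversible adjustment.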